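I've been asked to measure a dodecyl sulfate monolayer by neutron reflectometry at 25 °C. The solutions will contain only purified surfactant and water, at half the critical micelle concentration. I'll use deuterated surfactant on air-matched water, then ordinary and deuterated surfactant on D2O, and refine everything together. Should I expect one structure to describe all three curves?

I am requiring different samples to have identical parameters. If they really differed, the fit would hide the disagreement in other quantities. That can happen when this surfactant is spread with polyethylene imine and compressed. Bilayer patches below the monolayer can fit at about 40% coverage in two contrasts yet go undetected with deuterated surfactant on D2O, and forcing agreement risks distorting the polymer layer.

But that problem needs extended structures whose amount can vary. My solutions contain no polymer and are too dilute even for micelles. They give a simple monolayer, for which shared fitting is well established.

So yes, I expect one structure. I'll share the chain and headgroup parameters across all three curves, require equal molar amounts of chains and heads, and report a single surface excess.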